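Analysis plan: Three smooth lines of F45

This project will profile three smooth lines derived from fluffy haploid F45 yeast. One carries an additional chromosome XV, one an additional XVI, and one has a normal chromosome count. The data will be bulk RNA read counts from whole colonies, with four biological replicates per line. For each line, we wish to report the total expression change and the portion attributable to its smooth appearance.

The isogenic parent is sufficient for measuring total change. The portion due to visible smoothness will be estimated from cis3Δ. In F45, this deletion removes fluffy structure while leaving expression close to the parent's. The obvious control, flo11Δ, has much larger effects, including repression of TEC1, MGA1 and FLO10. Relying on it alone would assign smoothness changes that smoothness is insufficient to cause.

1. We will construct two independent cis3Δ isolates and two independent flo11Δ isolates in the parent.
2. Deletions, parent and all three lines will grow together for four days on YPD plates containing 2% glucose. We will verify that the deletions are smooth before harvesting.
3. We will sequence the replicates and express each strain as fold changes from the parent in its own batch. For the aneuploid lines, the extra chromosome will be excluded from normalization and its expression values divided by two.
4. For each line, we will select the strongest responders and tabulate their changes beside those in both deletions. Genome-wide correlation will not guide attribution, because both deletions correlate about equally modestly with such aneuploids.
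5. Changes of comparable direction and magnitude in all smooth strains will be listed as candidate effects of smoothness. Those a line shares only with flo11Δ will be listed as reproduced by FLO11 deletion.

Any change of growth conditions will first require side-by-side, replicated RT-qPCR of FLO11, TEC1, MGA1, FLO10 and our target genes. We will look for a replacement if cis3Δ then stays fluffy or loses most of its FLO11 transcript.

Neither deletion removes irregular colony edges. It is also unresolved whether their expression differs through Flo11 feedback on signaling or through altered cell packing. Under the second explanation, cis3Δ could underestimate the effect of internal architecture. We will therefore report the cis3Δ estimate as applying to visible smoothness.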